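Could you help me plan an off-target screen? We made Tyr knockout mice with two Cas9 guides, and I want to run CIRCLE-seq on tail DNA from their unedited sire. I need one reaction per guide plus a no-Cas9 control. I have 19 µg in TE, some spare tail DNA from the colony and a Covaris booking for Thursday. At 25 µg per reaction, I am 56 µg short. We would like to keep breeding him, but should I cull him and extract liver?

Keep the mouse for now, and try fragmenting his DNA with enzymes. Your 75 µg budget assumes the roughly 1% recovery expected after sonication. That fraction can change greatly with the fragmentation method, and at several percent your existing tube would cover everything. One untested explanation is that sonication damages ends, which costs you twice because each fragment needs two adapters.

1. Exchange the TE for an EDTA-free buffer, since EDTA inhibits the fragmentation enzymes.
2. Run a brief digestion time course with a kit such as KAPA HyperPlus on colony DNA extracted and cleaned the same way. Pick the time that gives a 300 bp average.
3. Digest 3.5–4 µg of that spare DNA as a pilot. Repair the ends, A-tail and attach the uracil-containing stem-loop adapter.
4. Clear incompletely ligated fragments with lambda exonuclease and exonuclease I. Follow with USER and polynucleotide kinase, circularization at 5 ng/µL, and Plasmid-Safe DNase.
5. Divide the mass of circles by the starting mass. Your three reactions require 750 ng divided by that fraction, so 19 µg is enough at about 4% or better. Allow for whatever the buffer exchange loses. Do not skip this calculation, because support for the switch is limited and your gain may differ.
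6. If the numbers work, process the sire's DNA the same way. Consider further tissue only if they do not.
7. For each guide, cut 250 ng of circles in 100 µL with 90 nM Cas9 and 90 nM guide. Run the control alongside, then build and sequence the libraries.
8. Look for the Tyr target at or near the top of each list, with a consensus matching the guide and PAM. Examine odd reads, as the enzymes can join nearby opposite-strand sequences in a small minority of molecules.
9. Test candidates in the knockouts by amplicon sequencing beside wild-type mice, allowing for background of around 0.1%.

Whether the two fragmentation methods detect sites equally well remains unknown.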